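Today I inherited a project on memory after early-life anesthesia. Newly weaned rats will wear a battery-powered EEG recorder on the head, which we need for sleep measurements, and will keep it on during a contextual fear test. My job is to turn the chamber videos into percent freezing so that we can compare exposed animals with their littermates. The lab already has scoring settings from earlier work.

These are small animals, so I want to see how they carry the recorder before I touch those settings. Even adult male mice can end up parking a head-mounted device against the floor or wall, in a pose that could be either rest or freezing. The evidence is slim, and applying it to young rats is my own inference. If it happens here, though, a tired pup could appear to remember well, and scoring by eye would fool me too.

I will get the total mounted weight, then film a few habituated, never-shocked pups side-on for the full test duration, with and without recorders. I will measure distance traveled, time motionless, and time with the device supported.

If they move and hold their heads normally, ordinary scoring is fine. If they support the device or become stiller than daily variation explains, I will try a lighter build and film again. Any remaining uncertain seconds get reported separately and analyzed both ways. If those stay common, the memory comparison needs its own cohort without recorders.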